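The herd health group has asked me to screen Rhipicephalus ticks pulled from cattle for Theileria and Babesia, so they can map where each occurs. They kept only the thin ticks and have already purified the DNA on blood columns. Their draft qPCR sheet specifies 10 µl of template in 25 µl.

Thin or not, these ticks were attached, so their extracts may inhibit despite the columns. I would expect scattered total failures, possibly of just one target, with normal Cq values elsewhere. Those would become false absences on the map.

I will use 2 µl per reaction, in duplicate. Evidence from Ixodes is mixed and my genus differs, so I must check. I will spike both targets into reactions from 40–50 negative cattle-tick extracts, count blanks for each target, and accept the volume only if there are none. Otherwise I go lower.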